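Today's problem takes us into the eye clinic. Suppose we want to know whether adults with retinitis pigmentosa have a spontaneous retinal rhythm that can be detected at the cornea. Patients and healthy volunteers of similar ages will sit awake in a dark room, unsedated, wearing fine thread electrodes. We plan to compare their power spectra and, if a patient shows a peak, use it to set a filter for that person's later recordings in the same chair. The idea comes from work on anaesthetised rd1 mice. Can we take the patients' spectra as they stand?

Use the spectra as measured, and set any filter from the person's own recording. Let me explain why someone familiar with the mouse work might hesitate.

In adult rd1 mice, what you see at the cornea depends on the anaesthetic. Give urethane, and you get a slender peak, about 1 Hz wide, at around 7-8 Hz. Give ketamine with xylazine, and you get a hump about 5 Hz wide, somewhere around 10-15 Hz. A filter tuned in the first condition is too low and too tight for the second, and we cannot yet say which is the better picture of a waking mouse.

Now look at who is in our chair. These people are unsedated, both when we measure the spectrum and when we use the filter. There is no sedative or general anaesthetic to shift the rhythm, and we are borrowing no frequency from a mouse. So we do a standard spectral analysis.

First, record in darkness, with the usual channels for eye movements, pulse and breathing. Second, divide the trace into five-second epochs and discard those containing blinks or movement. Five seconds gives you frequency bins 0.2 Hz apart. Third, calculate each epoch's power spectrum and average them for that person. Fourth, fit the logarithm of power as a smooth background plus Gaussian peaks, which gives each peak a centre, a height and a width.

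Fifth, interpret those peaks as you would in any physiological recording. One that follows pulse or breathing is an artefact, and one that healthy volunteers share is not specific to the disease. Finally, where a patient has a retinal peak, centre that patient's filter on it and make the stop band cover its width.

We need no correction for anaesthesia and no sedated comparison group, so we run the study as designed.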